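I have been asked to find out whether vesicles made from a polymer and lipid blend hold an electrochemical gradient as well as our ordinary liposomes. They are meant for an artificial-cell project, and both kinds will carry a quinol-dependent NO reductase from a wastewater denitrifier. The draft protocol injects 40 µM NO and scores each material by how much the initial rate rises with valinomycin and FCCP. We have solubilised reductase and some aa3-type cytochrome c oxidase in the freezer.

The score is a respiratory control ratio, the uncoupled rate divided by the coupled rate. It reflects the membrane only if the additives leave the enzyme alone. Valinomycin can inhibit a quinol-dependent NO reductase, and losing roughly a third of the activity would turn a real ratio of 1.5 into 1. I could reject a good material as leaky. Little is known about how general that inhibition is, so I need to test our enzyme.

1. I will start in detergent, where no gradient exists. With our working doses and donor, I will assay solvent, valinomycin, FCCP, CCCP and the proposed mixture, then calculate f = rate with additive / rate with solvent. Everything else depends on this.

2. I will pick a protonophore with f near 1, probably CCCP at about 10 µM, and give it alone to fresh vesicles. Adding it after valinomycin would leave the inhibitor in place. Dividing an inhibited ratio by f is only a rough repair, since the compounds partition differently into micelles and membranes.

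3. I will record separate coupled and uncoupled runs until the NO runs out, find the activity peak, and read both slopes at that same concentration. I expect it near 5–10 µM. Initial slopes at 40 µM could understate the ratio, because excess NO may inhibit mainly the uncoupled sample.

4. I will use both menadione/dithiothreitol and phenazine methosulfate/ascorbate to check for gradients made by the donor. I also need to borrow a cytochrome c-dependent NO reductase, which should show no stimulation under matched conditions.

5. I will co-reconstitute the oxidase and divide the NO ratio by the oxygen ratio for each material. A difference that disappears on dividing points to vesicle quality. This is a batch-level check, since the two enzymes usually occupy different vesicles.

If the NO ratio still sits near 1, I will measure membrane potential directly before blaming the polymer, because a gradient-insensitive step might limit turnover.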